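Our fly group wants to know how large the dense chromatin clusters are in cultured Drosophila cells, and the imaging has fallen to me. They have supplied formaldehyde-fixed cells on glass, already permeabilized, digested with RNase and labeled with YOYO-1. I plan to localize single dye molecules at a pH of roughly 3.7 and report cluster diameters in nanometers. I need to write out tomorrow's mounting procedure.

Ordinarily I would add imaging solution at its final pH, but such a jump contracts even fixed nuclei, low salt notwithstanding. Human nuclei can lose some 40% of their volume in minutes; for flies I don't know the amount. I'll let the acid build slowly, which preserves dimensions better and yields more localizations. That means sealing the cells under just-mixed PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, then waiting three to five hours until a matching slide reads about 3.7. Confocal volumes of the same nuclei, before and afterward, will check for shrinkage.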